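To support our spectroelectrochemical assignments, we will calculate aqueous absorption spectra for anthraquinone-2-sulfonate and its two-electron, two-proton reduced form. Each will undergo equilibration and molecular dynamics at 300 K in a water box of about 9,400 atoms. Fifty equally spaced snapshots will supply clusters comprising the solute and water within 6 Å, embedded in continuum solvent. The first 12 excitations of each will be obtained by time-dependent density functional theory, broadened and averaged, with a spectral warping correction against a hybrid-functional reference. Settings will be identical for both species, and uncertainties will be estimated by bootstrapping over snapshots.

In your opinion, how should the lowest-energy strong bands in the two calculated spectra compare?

The reduced form should have its lowest strong band at a clearly longer wavelength. As rough estimates, I expect about 330 nm for the quinone and 380–420 nm for the hydroquinone, a red shift of around 0.5–0.8 eV.

In the quinone, the carbonyls separate two largely benzenoid rings. Its lowest n→π* transitions are very weak, so the first strong band is a higher-lying π→π* transition. Reduction produces a 9,10-dihydroxyanthracene, with conjugation across all three rings and electron-donating hydroxyl groups that raise the highest occupied orbital and narrow the gap.

Ending the explicit water at 6 Å would matter only if more distant water shifted the two bands differently by several tenths of an electronvolt. That radius already includes roughly two hydration shells and all direct hydrogen bonds, and the continuum supplies the longer-range polarisation. Both solutes have the same charge and treatment, so the residual errors, probably hundredths of an electronvolt, should partly cancel. Fifty snapshots should resolve the red shift comfortably, and the protocol is suitable for supporting the assignment.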